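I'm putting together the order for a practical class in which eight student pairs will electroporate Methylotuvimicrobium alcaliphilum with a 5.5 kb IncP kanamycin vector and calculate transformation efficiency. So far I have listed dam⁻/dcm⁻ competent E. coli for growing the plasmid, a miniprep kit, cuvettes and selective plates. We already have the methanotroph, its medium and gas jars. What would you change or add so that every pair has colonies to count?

The change that matters most is to order TOP10F for growing the plasmid. With this recipient, a plasmid that produces colonies after passage through Dam⁺ Dcm⁺ TOP10F produces none after passage through a Dam⁻ Dcm⁻ strain, probably because it is no longer methylated at those sites. DNA from a strain that has lost only Dcm fails as well. Your present order could leave the whole room with blank plates.

1. Buy TOP10F. If it is unavailable, DH10B has the right methylation genotype and ought to serve. I would not accept JM110, INV110 or BL21, as all three lack Dcm.

2. Grow the vector in the new strain, even if someone offers you ready-made DNA of unrecorded origin. Each pulse takes 1 µg, so prepare about 30 µg to cover the class and rehearsals. A midiprep kit will be more convenient. Elute in water.

3. Order about thirty 1 mm cuvettes, enough for a sample and a control per pair, plus practice. Autoclave plenty of Milli-Q water.

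4. Have the students wash the cells in that water, add 1 µg of plasmid and pulse at 1.8 kV. Each pair should also pulse an aliquot without DNA.

5. Recover the cells for 12 hours in growth medium with their usual carbon source. An evening session followed by a morning one fits well.

6. Collect all the cells and spread them on kanamycin plates. Expect a few dozen colonies at most, so skip serial dilutions. With 1 µg used and everything plated, the count equals the efficiency per microgram.

7. Rehearse with your own vector and strain before term. If you still want to consider the dam⁻/dcm⁻ host, run 1 µg from each source together three times, with a no-DNA control, and switch only if it wins consistently.

For the class supply, put TOP10F on the order today.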